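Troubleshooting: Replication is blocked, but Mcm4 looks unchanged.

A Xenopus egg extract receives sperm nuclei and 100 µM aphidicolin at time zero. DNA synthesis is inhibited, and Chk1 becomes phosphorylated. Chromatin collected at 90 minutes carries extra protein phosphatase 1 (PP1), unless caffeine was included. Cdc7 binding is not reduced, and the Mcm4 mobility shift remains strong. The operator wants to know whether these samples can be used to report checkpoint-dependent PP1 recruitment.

The samples can be used as planned. Dosing at time zero causes trouble when the drug is etoposide, which traps topoisomerase II on sperm chromatin as it decondenses. The resulting nuclei are stunted and bind less Cdc7 whether or not the checkpoint operates, which is why etoposide is held back for about 30 minutes.

This reaction contains aphidicolin, a DNA polymerase inhibitor that does not trap topoisomerase II, and Cdc7 binding is intact. There is no reason to change the schedule.

Quantify PP1 against a histone loading control, compare treatments harvested at the same time, and report the caffeine-sensitive increase as checkpoint-dependent recruitment. Measure Mcm4 by dividing its band into two halves of equal height and expressing the upper signal as a percentage of the total.

A persistent shift is expected, because Cdc7 normally phosphorylates Mcm4 faster than PP1 reverses it. It does not mean that the checkpoint failed. Findings on this balance vary between laboratories, and an extract with limiting Cdc7 might behave differently, so check the shift in your routine replicates.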